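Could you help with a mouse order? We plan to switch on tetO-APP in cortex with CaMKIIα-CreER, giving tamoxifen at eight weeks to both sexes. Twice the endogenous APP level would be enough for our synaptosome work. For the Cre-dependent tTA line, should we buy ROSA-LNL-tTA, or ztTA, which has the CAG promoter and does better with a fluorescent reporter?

People usually worry that such crosses make too little APP for plaques, but you only need a doubling. I'm more concerned that your two candidates were ranked with different partners from yours. When components act in series, a failure at any handoff can erase the output, so the winner in one assembly may do nothing in another.

Your CreER must remove a stop cassette, the converter must supply tTA, and tTA must activate APP. Fluorescence from another responder doesn't vouch for that whole sequence, and trusting it could cost you months of breeding mice with normal APP levels.

Buy ROSA-LNL-tTA. With your driver and responder it gives two to three times endogenous APP, whereas ztTA gives no detectable cortical transgene. Nobody knows why, and the evidence comes from one laboratory, so confirm your own cross before expanding. Breed about four each of nontransgenics, responder-only mice, converter-plus-responder mice, untreated triples and induced triples. Two weeks after induction, blot with human-specific 6E10 beside a known positive lysate, then measure total APP with Y188.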